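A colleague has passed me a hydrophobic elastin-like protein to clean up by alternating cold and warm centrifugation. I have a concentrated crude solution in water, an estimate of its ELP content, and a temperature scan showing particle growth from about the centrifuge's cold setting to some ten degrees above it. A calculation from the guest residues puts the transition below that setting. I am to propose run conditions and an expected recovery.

Taken literally, the calculation says I will pellet everything in the cold. But it reduces a gradual process to a single temperature, and the scan places me at the very beginning of that process. I therefore expect most of the product in the supernatant.

Duration is the setting I most need to get right. At around 17,000 g, a provisional recovery is four fifths for a brief run and two thirds for half an hour. Those values have little backing across different proteins and rotors, so I need my own.

I will give matched aliquots between 2 and 30 minutes, taking their temperatures afterward in case the rotor warms them. From gel bands adjusted for volume and dilution, I will calculate the lost fraction as pellet ELP over pellet plus supernatant ELP. My proposal is 2 minutes, extended only if contaminants have not cleared.

Urea is tempting, but at 4 M it could suppress the transition I need for the warm collection. I will leave it out while I settle the timing.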